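Whenever a supposedly inert reference has activity of its own, effects in that direction are underestimated.

Fly researchers block a neuron's signalling with a protein and compare its branching against an inactivated version. That version can slightly alter branching too, possibly through residual activity, concealing part of the change. Flies carrying only a marker provide the missing baseline.

Microscopists measure tension with sensors whose fluorescence lasts longer under load. Shortened controls, meant to bear no load, can outlast the complete sensor, perhaps through unintended attachments. Taken as zero, they make real tension appear negative.

Neither control can vouch for its own neutrality.

Exercise.

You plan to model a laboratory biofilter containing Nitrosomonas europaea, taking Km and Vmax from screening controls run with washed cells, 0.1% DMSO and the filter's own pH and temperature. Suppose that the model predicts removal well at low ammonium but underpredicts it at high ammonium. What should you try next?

Solution. The screening controls, like the inactivated protein and shortened sensor, were assumed to represent no intervention. If their solvent inhibits, you have understated the cells' capacity and might wrongly credit the excess to life in a biofilm.

The pattern fits a particular, unexplained fact: 0.1% DMSO can lower both Km and Vmax by roughly 10% to a third without slowing growth. Low-substrate rates depend on Vmax/Km and barely move, while the plateau drops. Laboratories report differing results, so test this instead of applying a correction factor. Divide four independent cultures between DMSO and solvent-free medium, run saturating curves side by side, and compare each parameter separately. Then rerun the model with the solvent-free values before changing its structure.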